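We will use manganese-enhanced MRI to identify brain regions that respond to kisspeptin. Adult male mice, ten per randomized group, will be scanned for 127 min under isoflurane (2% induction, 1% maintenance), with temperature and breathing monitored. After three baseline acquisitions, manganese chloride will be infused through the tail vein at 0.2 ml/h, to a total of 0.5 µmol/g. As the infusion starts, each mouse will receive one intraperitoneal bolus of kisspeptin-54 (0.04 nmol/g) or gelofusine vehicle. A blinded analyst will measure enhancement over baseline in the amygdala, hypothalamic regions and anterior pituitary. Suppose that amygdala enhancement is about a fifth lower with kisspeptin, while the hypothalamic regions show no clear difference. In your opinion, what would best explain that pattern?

Manganese enters active neurons through calcium channels and clears slowly, so enhancement reflects accumulated uptake, which depends on both activity and delivery. If the natural reading were wrong despite randomization, blinding and stable monitoring, the fault would have to lie in something those precautions cannot see.

One candidate is timing, since a single intraperitoneal bolus might act too late or too briefly to overlap with uptake. However, kisspeptin-54 is the longer-lasting form, and roughly 1 nmol per mouse should act over much of a two-hour scan. Manganese also retains a record of earlier activity. Above all, poor overlap would push the groups together and could not create a difference of a fifth. It might dilute a brief hypothalamic response, but it does not explain the amygdala result.

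Another candidate is altered manganese delivery, which temperature and breathing would not reveal. A systemic change large enough to cut amygdala enhancement by a fifth should also lower it in the hypothalamus and anterior pituitary. The lack of a clear hypothalamic difference argues against this, and the pituitary, outside the blood-brain barrier, provides a further check, although it can itself respond to GnRH. A vascular effect confined to the amygdala is possible but has little to favour it.

The best explanation is that kisspeptin reduced net neuronal activity in the amygdala, and therefore manganese uptake, in these anaesthetized males. The effect could be direct or relayed through other circuits or hormones, and a fifth less enhancement need not mean a fifth less firing. The hypothalamic result means only that no regional change was resolved. GnRH neurons are few and scattered, so they could be strongly activated without shifting the average signal. Plasma LH in similarly treated mice would confirm that activation and its duration.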